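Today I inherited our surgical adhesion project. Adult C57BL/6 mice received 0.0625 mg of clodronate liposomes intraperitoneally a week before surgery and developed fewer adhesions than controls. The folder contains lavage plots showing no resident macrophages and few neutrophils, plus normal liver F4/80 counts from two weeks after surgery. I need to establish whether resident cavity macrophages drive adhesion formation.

Those liver counts cannot show that depletion stayed local. Even this dose removes most Kupffer cells within a day, and their replacements express F4/80 while initially lacking TIM4. The omentum may lose macrophages too.

I will sample cavity, liver and omentum alongside controls at 24 hours, surgery and endpoint. I will count F4/80-high, CD11b-intermediate Kupffer cells first, then measure their TIM4-positive fraction. A reduced fraction despite normal numbers means turnover. Unless returning purified cavity macrophages restores adhesions, my conclusion must refer to macrophage loss in several tissues.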